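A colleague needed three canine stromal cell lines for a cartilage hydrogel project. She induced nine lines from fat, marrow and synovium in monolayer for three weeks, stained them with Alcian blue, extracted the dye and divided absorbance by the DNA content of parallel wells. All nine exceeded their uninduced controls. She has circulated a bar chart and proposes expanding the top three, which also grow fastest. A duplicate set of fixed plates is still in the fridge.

This chart could send a line that makes almost no cartilage into the hydrogels. Induced stromal cells can turn deep blue inside while depositing little around themselves, and an extract combines that colour with true matrix. Dividing by DNA leaves the two combined. Subtracting controls also fails, because the cellular staining can itself appear with induction. Fast growth offers no reassurance about cartilage.

The duplicate plates can show where the dye sits, which must be settled before its amount means anything.

1. Stain them at pH 1 and have someone code the wells. Before extracting anything, take paired brightfield and phase contrast images with the 10× and 20× objectives.
2. Sort every field into unstained, intracellular, extracellular or mixed. Blue that traces cell bodies and leaves the spaces clear is intracellular. Blue that runs between and past the cells is matrix. Record a dense clump as unresolved unless matrix shows at its rim.
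3. Keep a line only if its extracellular staining beats its own uninduced wells across replicates. Drop any with blue cells alone, even the one with the tallest bar.
4. For each remaining line, subtract the fraction of control fields containing blue matrix from the fraction of induced fields containing it. Rank on that, calling gaps within replicate scatter ties.
5. Tabulate by tissue to expose any source pattern, without excluding a matrix-producing line for its origin.

With spare cells, she can also compare COL2A1 and SOX9 against one calibrator shared by all lines. Each line's own fold induction may look impressive merely because it started near zero.

The support for this reading is qualitative, comes from horse cells and is entangled with tissue source. The ranking score has not been validated. She should therefore examine the hydrogels at 28 days for safranin O staining and type II collagen protein, plus type I collagen and mineral, ideally with one dropped line alongside.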